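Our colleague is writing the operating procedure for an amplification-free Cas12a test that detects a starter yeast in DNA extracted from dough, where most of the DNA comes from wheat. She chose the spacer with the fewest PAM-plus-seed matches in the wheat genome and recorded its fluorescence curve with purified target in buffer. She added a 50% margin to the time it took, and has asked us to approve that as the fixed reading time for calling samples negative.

The reading time cannot be approved yet, because it depends on how this guide behaves in wheat DNA. Cas12a lingers at unrelated sites bearing a PAM and matching seed. The resulting slowdown varies severalfold among guides even when such sites are equally common, so a low count does not justify her margin. Positive doughs could be read too early and called negative.

She should first revisit the guide. For each candidate, she should tally purines, GC and uracil in the first eight spacer bases. Seeds with roughly five or more purines and low GC tend to be slowed least. Pyrimidine-rich seeds, especially uracil-rich ones, tend to be slowed most. Counts remain an additional consideration, particularly for wheat's abundant repeats.

Next, she should run the finalists in triplicate with and without working levels of wheat DNA, subtract no-target controls and choose the shortest time to half-plateau with background. The composition rules rest on limited work with AsCas12a and nanomolar target, so she should set the reading time from curves in wheat DNA at the lowest target level she must detect.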